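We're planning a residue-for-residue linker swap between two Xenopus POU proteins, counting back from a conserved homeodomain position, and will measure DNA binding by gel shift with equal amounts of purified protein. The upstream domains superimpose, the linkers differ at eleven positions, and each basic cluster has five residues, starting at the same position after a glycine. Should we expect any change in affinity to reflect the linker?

**Best answer:** People will ask about expression differences, but you are using equal amounts of purified protein. A subtler question is whether an edit bordering a second functional element hits both. Mutating a membrane protease's catalytic residues, for instance, can also remove partner binding, so cleavage gets undeserved credit.

In linker swaps, this happens when the donor's cluster is longer, and counting transfers its first residue with the linker. An arginine acquired like that seems to finish off an already weakened Oct4 chimera. Your clusters have the same length and the same clear starting point, so there is no surplus residue to transfer. Build it as planned, and read a reproducible affinity change as an effect of exchanging the linker.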